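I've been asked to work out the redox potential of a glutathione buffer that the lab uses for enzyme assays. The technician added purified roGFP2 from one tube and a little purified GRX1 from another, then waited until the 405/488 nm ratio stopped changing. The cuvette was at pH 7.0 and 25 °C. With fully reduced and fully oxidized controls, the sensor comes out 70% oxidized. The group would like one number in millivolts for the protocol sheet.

Does the GRX1 affect which midpoint I use? It would if it were fused to the sensor's N-terminus, since that changes the protein and can lower the midpoint by roughly 10 mV. Here the two came from separate tubes. The enzyme only speeds equilibration, and the sensor is ordinary free roGFP2, so the customary −280 mV is appropriate.

With no pH correction needed, I get E = −280 + 12.85 ln(0.70/0.30), or about −269 mV. I'll put that on the sheet, with the midpoint and pH beside it.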